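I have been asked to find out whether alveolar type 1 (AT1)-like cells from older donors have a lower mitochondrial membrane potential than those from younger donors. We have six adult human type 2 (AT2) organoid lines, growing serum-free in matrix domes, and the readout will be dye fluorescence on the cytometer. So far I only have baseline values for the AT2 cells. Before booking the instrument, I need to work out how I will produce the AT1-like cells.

Injury lowers membrane potential, so I need these cells intact. Withdrawing Wnt activators and growth factors while inhibiting LATS gives strong markers, but can leave unhealthy organoids that resist dissociation. AGER induction doesn't require that withdrawal. I'll therefore add the LATS inhibitor TRULI, initially 10 µM, to complete expansion medium for seven days. TrypLE digestion could still take thirty minutes, so I'll inspect every four. I expect AT2 cells mixed with mostly transitional AGER-positive cells. The viability benefit is unquantified, so I'll first check live AGER-positive yield and uncoupler response using spare domes.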